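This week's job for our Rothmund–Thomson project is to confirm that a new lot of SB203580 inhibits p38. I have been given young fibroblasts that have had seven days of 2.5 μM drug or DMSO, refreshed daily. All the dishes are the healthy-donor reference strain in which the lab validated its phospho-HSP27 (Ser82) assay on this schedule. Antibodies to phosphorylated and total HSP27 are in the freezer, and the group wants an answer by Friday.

Is there any reason to distrust HSP27 here? The trouble arises in Rothmund–Thomson fibroblasts, where Ser82 phosphorylation can persist with p38 blocked, presumably through another kinase. For those cells I would blot total MK2 and look for the loss of its upper, activated band. But my dishes contain normal cells, and the assay was validated in this very strain with this dosing. The ordinary phospho-HSP27 blot will answer the question, so I will go ahead with it.

1. I will check that the cultures are still subconfluent and dividing, then harvest the DMSO and drug dishes together at our usual interval after the last feed.
2. I will lyse them on ice with protease and phosphatase inhibitors and measure the protein concentration.
3. I will load equal amounts, with each treated sample beside its control, on a gel suited to a protein of about 27 kDa.
4. After transfer, I will probe for phospho-HSP27 (Ser82), and use a duplicate blot for total HSP27, with a loading control on both.
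5. I will make sure that the DMSO band is clearly above background and unsaturated. The baseline in unstressed normal cells can be faint, so I will take several exposures.
6. I will correct each signal for loading, divide phosphorylated by total HSP27, and compare each drug sample with its DMSO partner.

A clear fall, in line with what this strain normally gives, means that the new lot works. If the signal does not fall, I will take that at face value and check the stock concentration, the dilution and the feeding record, then repeat beside the old lot if any remains. If the DMSO signal is too weak to measure, I will rerun with more protein before deciding.

On Friday I will send the group the blot and the ratios, along with the lot number, strain, passage and dosing schedule.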